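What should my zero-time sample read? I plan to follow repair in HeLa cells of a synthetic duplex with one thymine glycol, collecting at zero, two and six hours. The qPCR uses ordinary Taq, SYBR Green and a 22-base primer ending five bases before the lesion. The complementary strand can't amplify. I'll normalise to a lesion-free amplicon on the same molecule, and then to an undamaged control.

Uneven transfection needn't trouble you, since your reference travels on the very molecule you are testing.

What sets your zero is that you're asking an obstacle to stop an enzyme every time. An obstacle that occasionally lets it pass yields undamaged copies, and these multiply just as the real signal does.

Thymine glycol is that sort of obstacle for Taq. With your primer, expect a delay of about four cycles, so DNA with no repair at all will read near 6%. You could mistake that for very fast repair, or lose a small two-hour increase against it.

You can lower it by having the primer cover the lesion and end one nucleotide beyond. Put its penultimate base, an A, opposite the glycol, and pair its 3′ base with the lesion's 5′ neighbour on the template. Although this looks as if it would bridge the block, it gives five to six cycles of discrimination, possibly because the distorted last pair acts as a mismatch. Stay with Taq, as proofreading enzymes leave only about one cycle.

Your sequence may differ, so try endings from −1 to +2 on pure damaged and undamaged DNA. Keep the widest gap that leaves the control amplifying well, aiming for a zero of 2–3%.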